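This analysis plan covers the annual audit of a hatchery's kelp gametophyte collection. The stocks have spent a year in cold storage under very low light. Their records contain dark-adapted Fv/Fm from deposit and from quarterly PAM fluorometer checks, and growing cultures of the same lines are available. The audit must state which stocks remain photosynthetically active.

The deciding measurement will be electron transport during a rapid light curve. Fv/Fm cannot settle the question, because residual photosystem II may give a respectable ratio without sustaining electron flow. How often this happens in kelp is uncertain, so we will record both measures.

After ten minutes of darkness and an Fv/Fm reading, each sample will receive nine rising 20-second light steps, reaching an irradiance that saturates the growing cultures. From irradiance E, fluorescence F and light-adapted maximum Fm′, we will calculate rETR = 0.5 × E × (Fm′ − F)/Fm′, assuming equal light sharing between photosystems. Measurable responses will be fitted to rETR = E/(aE² + bE + c), giving rETRmax = 1/(b + 2√(ac)).

Only stocks with measurable transport will be listed as active, whatever their pigmentation. Flat responses will be accepted after instrument checks with filtered medium and a growing culture. Those stocks will be retested over at least a week in growth conditions before any is considered dead. Historical entries will read "variable fluorescence detected, activity not established".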